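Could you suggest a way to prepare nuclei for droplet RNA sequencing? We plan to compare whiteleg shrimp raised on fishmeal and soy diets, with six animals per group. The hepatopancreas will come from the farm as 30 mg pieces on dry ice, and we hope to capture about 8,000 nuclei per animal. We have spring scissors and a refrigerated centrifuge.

Before choosing a recipe, notice that your samples will arrive already treated with something that does the job of its first step. Stacking two strong treatments can give less product than a milder combination, because the surplus damages what you want. In yeast, two strong DNA nicks beside a gene array can add fewer copies than a strong and a weaker one, possibly because simultaneous breaks defeat repair.

Your first treatment is freezing, and a standard protocol would add detergent as the second. In this particular tissue, thawing in buffer already releases nuclei. The usual 0.03% Tween-20 can leave them unusable, probably by attacking them once exposed, and you might blame the shipment. The evidence is qualitative, so inspect a stained pilot for smooth, intact outlines.

Leave out detergent and any lysis incubation. Drop each frozen piece into 1 mL of ice-cold 75 mM NaCl, 5 mM Tris at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. Mince for one minute, then pipette for 30 seconds each with a P1000 and a P200. Clear the debris through 40 µm and then 20 µm strainers before washing.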